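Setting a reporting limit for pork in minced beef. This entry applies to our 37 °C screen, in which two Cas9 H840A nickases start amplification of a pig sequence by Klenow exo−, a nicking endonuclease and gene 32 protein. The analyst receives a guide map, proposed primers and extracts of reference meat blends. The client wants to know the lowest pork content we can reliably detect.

1. Before running dilutions, mark each primer's 3′ bases lying between the protospacers. Only these can bind first-round strands, which apparently terminate at the opposite, still-bound Cas9.
2. Compute their nearest-neighbor Tm separately, because whole-primer values count flap-binding bases that contribute nothing here.
3. Extend inward until both marked stretches exceed 50 °C. This empirical margin is needed partly because gene 32 protein weakens pairing.
4. Only then determine the limit from the blends. Otherwise you may be measuring linear copying and report needlessly poor sensitivity.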